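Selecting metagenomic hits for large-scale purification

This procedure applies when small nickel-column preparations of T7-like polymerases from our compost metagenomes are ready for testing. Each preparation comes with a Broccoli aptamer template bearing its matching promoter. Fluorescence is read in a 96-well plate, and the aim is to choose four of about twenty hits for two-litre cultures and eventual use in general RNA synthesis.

1. Assay every hit at pH 6.5 and 7.5 alongside T7. Some mined polymerases give roughly two to six times more aptamer signal at 6.5, so standard buffer alone undersells them.
2. Don't substitute pH 7, where most of that gain is lost.
3. Use a buffer that holds 6.5, because Tris does so poorly.
4. Pick the four on their better readings.
5. Before production, transcribe your intended RNA at both values in one buffer, since the gain may not transfer. Load equal volumes on a denaturing gel and choose by full-length yield.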